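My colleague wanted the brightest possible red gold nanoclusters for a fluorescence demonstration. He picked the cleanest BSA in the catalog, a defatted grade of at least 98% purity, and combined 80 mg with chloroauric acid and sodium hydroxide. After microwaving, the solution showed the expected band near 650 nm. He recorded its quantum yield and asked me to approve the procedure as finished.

The purity is right, and that matters most, but cleaner is not brighter where fatty acids are concerned. When bound to albumin, they modestly improve cluster emission. He should repeat the preparation with six moles of palmitic acid per mole of BSA, which for 80 mg means about 123 µL of a 15 mg/mL ethanol stock. Whether added beforehand or just after synthesis, it should lift the yield by roughly a quarter. Lots may differ, so he should keep an ethanol-only control. If he prefers no additives, he should order equally pure BSA that has not been defatted.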